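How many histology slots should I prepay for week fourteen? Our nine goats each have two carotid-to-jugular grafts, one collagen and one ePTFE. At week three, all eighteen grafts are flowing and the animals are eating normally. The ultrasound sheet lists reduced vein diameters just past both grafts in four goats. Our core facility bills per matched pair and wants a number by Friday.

Booking nine pairs assumes every goat survives, and four may already be in danger. Either material can narrow the jugular, and narrowing of both can cause brain edema by about week four, despite flowing grafts.

Get veterinary review today, scan more often, and treat head swelling or neurological signs as emergencies. Give any future goats one graft, preserving the opposite jugular.

Provisionally allow for losing a third, giving 9 × 2/3 = 6 pairs, and fund early necropsies too. Evidence is slim and labs disagree, so check your own losses beyond week four before paying.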